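A yeast grower would naturally assume that more buffer makes a healthier culture, since ammonium medium turns acidic. According to my reading, though, citrate-phosphate at neutral pH causes a long lag even at moderate strength. The cause is unknown, and the remedy involves buffering lightly.

Mass spectrometrists meet a better understood case. Dissolved ions, including those of their usual buffer, screen the attraction between oppositely charged parts of a disordered protein, so the chain spreads out. In both, something added generously to maintain conditions alters the subject itself.

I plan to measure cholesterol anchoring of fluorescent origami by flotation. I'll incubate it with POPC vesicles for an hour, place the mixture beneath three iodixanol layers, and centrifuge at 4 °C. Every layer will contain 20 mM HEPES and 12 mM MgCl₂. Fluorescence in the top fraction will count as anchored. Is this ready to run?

Not yet, I think. Magnesium is my maintenance ingredient, and vesicle binding is what it might alter. It can form bridges between DNA and zwitterionic headgroups, making gel shifts overstate anchoring. Evidence from different labs is mixed, and I'm changing both lipid and method, so I can only suspect that unanchored origami would float too. I'll check with an anchor-free version, with and without magnesium.

If I remove magnesium, I need a replacement, because origami requires ions to stay folded. In gel shifts, adding NaCl to the incubation is unreliable, since the sample then meets magnesium in the wells. It has to be left out of sample, vesicles, cold gel and running buffer. My gradient layers would reintroduce it just as the tank does.

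I'll therefore filter-exchange into 50 mM HEPES, 500 mM NaCl, pH 7.6, inspect the structures by microscopy, and prepare the vesicles and every layer in that magnesium-free buffer.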